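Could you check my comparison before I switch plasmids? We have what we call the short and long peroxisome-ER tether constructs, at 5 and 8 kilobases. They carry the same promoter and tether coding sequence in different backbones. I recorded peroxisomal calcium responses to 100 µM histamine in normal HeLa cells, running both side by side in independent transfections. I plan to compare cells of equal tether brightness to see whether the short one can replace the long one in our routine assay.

Go ahead as planned. Brightness matching misleads when different linkers change how tethers reach or position peroxisomes, and native ACBD5 can then hide unequal ability to rescue uptake. Your plasmids make an identical protein, so equal expression is a fair basis for comparison, and depletion has no linker difference to uncover.

Apply one brightness window to both, average baseline, peak and rise within each transfection, and calculate paired differences with confidence intervals. Decide beforehand how much difference your assay tolerates, and switch if the intervals fall inside that margin.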